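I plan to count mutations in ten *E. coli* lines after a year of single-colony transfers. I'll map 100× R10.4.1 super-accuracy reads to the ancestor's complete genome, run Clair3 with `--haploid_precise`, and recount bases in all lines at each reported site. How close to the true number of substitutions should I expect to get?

Your confirmation step sees only first-round hits. Whenever admission depends on looking typical, unusual positives vanish before anyone examines them. In screens for nucleotide-binding proteins, real binders can fall just below the cutoff, probably because other proteins raise the background, and retesting the hits never finds them.

Your cutoff is a genotype label. For unclear reasons, Clair3 calls some real SNPs heterozygous, and that option drops them without warning. Most of your mutations will have just one carrier, so one mislabelling loses the site. Expect any such losses to pull your count and mutation rate down, by an amount I can't predict.

Call the same alignments with BCFtools too, pool both filtered lists, and recount in every line, requiring a clear majority on both strands. Don't accept heterozygous calls wholesale, as you would gain more false SNPs than true ones. Keep uniquely mapped repeats of normal depth, and compare mapping and polished assemblies against Illumina data for a few lines.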